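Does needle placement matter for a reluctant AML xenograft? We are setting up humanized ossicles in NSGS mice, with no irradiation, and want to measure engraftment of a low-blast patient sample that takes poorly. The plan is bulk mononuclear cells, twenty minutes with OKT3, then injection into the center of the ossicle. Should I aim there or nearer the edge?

Aim for the tail vein. In this model, OKT3 fails to restrain T cells in around half of weak samples delivered into ossicles or bone, risking graft-versus-host disease, whereas it works intravenously. Use 1 µg per million cells for your twenty minutes, skip the wash and inject 0.4–1.0 million per mouse. Experience varies among labs, so compare both routes once in 3–5 mice each, following blood CD3 and measuring AML in the harvested ossicles. For everything else protected only by OKT3, stick with the vein.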